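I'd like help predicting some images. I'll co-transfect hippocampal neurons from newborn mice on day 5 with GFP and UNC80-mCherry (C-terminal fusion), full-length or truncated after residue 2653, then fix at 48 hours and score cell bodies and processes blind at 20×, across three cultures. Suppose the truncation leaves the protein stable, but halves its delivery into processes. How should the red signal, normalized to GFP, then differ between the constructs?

GFP fills the cell independently of UNC80, so normalizing to it corrects for process thickness and much of the variation in transfection. Because the truncated protein is stable, total red signal should be similar, with only its distribution changing. A C-terminal tag would be lost behind a premature stop codon, but a truncated fusion places mCherry in frame after residue 2653, so both constructs should fluoresce. Protein that is not delivered stays in the soma, where it adds to what is probably already a large pool.

After background subtraction, expect the truncated construct to give roughly half the full-length red-to-GFP ratio in processes, and a similar or somewhat higher ratio in cell bodies.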